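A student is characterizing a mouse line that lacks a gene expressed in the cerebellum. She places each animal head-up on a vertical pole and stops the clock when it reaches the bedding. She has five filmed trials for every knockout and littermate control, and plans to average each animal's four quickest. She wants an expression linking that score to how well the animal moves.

Her clock stops however the mouse arrives. If a fraction p of descents are slides lasting s, and controlled descents last c, mean time is

T = (1 − p)c + ps.

Since s is usually below c, more sliding lowers T, and keeping the quickest trials raises p. She should therefore compare p and c separately between genotypes, using two-sided tests.

Despite rotarod deficits, BACHD mice (2 to 12 months) and young N171-82Q mice can descend faster than controls. The cause is untested and laboratories differ, so she must establish the direction for her own line, age and task.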